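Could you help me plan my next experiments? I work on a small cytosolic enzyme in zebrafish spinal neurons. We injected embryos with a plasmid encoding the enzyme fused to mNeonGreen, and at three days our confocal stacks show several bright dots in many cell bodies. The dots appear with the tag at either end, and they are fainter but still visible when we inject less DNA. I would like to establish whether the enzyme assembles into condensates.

First find out whether the dots belong to the enzyme or to its tag. Although mNeonGreen is monomeric in vitro, it can form largely immobile foci by itself in C. elegans neuronal cell bodies, prominently when overexpressed and weakly at single copy. Your lower dose and reversed fusion both retain the fluorophore, so either could retain an artefact. The evidence is limited to unfused tags in worm neurons, and the first two steps will tell you most about whether it applies to your fish.

1. Express mNeonGreen alone, matching the promoter, expression level, neurons and age. Compare the size and frequency of foci with those of the fusion in unsaturated images.

2. Rebuild the fusion with monomeric EYFP, which stays diffuse in worm neurons even when overexpressed, and give it its own tag-only control. Confirm the A206K substitution, because ordinary EYFP forms some foci. Avoid mCherry, which also aggregates. Compare the fusions at similar expression, ideally at single copy or the endogenous locus.

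3. Photobleach foci and diffuse regions in about ten animals per condition. Start with a 200 ms full-power bleach and 45 seconds of recording, adjusting until the diffuse control bleaches and recovers clearly. Correct for background and imaging losses, then calculate recovery as (final − postbleach)/(prebleach − postbleach). Recovery of only about a third would fit solid aggregates, although genuine stable structures can behave similarly.

4. Check for lysosomal accumulation with a lysosomal marker. Acid quenches EYFP, so dots visible with it are unlikely to be lysosomes, but the marker is more direct.

5. Compare the pattern with antibody staining of the enzyme or an appropriate compartment marker.

Trust dots that survive the swap at near-native expression, are absent from the matching tag-only control and agree with the independent label. Until then, report them as possible tag aggregates. If the new fusion is diffuse, remember that misfolded, nonfluorescent aggregates would remain invisible.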